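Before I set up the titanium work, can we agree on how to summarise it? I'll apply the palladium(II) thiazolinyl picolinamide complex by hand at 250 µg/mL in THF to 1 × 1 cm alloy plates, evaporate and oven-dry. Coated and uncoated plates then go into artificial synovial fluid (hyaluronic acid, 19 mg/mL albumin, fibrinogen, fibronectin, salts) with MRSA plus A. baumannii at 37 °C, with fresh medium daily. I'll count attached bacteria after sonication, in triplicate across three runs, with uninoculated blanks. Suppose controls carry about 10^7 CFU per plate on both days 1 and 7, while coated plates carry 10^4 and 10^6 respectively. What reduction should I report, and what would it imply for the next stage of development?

The arithmetic gives me a 3-log reduction on day 1 and a 1-log reduction on day 7. Before trusting that, I want to follow both the compound and the bacteria to the final count.

Assuming roughly 20 to 100 µL is applied, each plate holds only 5 to 25 µg of complex, with nothing anchoring it. It can dissolve, bind albumin or become buried under protein, and each medium change removes whatever has left the surface. Loss of activity is therefore plausible. However, a hundredfold rise takes only about seven doublings, so survivors could also catch up with a control that has plateaued while some coating remains. These counts cannot separate those explanations.

Could residual complex enter the sonication fluid and kill cells afterwards, exaggerating the reduction? Even the whole deposit in a few millilitres gives only several µg/mL, before losses to the medium and serial dilution. A thousandfold artefact seems unlikely, and spiking a coated blank's sonicate with bacteria would check it.

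The bacteria themselves reach my count only if they were attached and remain culturable. Those in the discarded fluid are missed, and the total mostly reflects whichever species dominates. I therefore cannot claim that the fluid was cleared or that both species responded equally.

I would report the two times separately: 3 log10 (99.9%) fewer recoverable attached bacteria on day 1, and 1 log10 (90%) fewer on day 7, alongside the absolute counts. I would neither average them nor headline the first alone. The coating delays colonisation, but its burden rises a hundredfold to 10^6 CFU per plate, which is not lasting protection. Next I would measure palladium retention and release, freshly challenge plates presoaked for a week in sterile fluid, and count each species separately. That will show whether better retention or greater potency is needed before cytotoxicity testing and any animal work.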